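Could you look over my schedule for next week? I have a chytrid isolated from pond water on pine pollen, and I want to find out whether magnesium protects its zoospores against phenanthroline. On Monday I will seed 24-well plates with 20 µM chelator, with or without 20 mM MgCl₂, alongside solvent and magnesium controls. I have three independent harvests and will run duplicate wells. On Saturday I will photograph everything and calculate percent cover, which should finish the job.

Book the microscope for the following Wednesday too. Magnesium might leave the spores alive but stalled, in which case Saturday's coverage would look the same as if they had died.

Take Saturday's photographs, then replace the liquid in all wells with 1 mL of plain medium, gently spinning down and returning any loose spores. Photograph again on Wednesday with unchanged settings. On both days, compare magnesium plus chelator against chelator alone, handled exactly alike. If the magnesium wells pull ahead only on Wednesday, the metal protected the spores' capacity to resume growth.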